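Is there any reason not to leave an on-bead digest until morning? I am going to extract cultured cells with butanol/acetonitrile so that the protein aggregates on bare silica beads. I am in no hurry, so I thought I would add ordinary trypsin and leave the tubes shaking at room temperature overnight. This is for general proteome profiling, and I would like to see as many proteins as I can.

Yes, it will cost you identifications and sequence coverage. On that material, the rapid trypsin protocol finds roughly 25–30% more proteins than the digest you describe.

For 100 µg of bead-bound protein, use 100 µL of the enzyme supplier's digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Add 4 µg of heat-stable rapid trypsin, which is 1:25, and shake for an hour at 60 °C and 1,000 rpm. Take off the supernatant, acidify it with 50 µL of 2.5% trifluoroacetic acid, and desalt. Follow the whole recipe, since nobody knows which of its differences from the overnight method matters.

You would be unlikely to notice the loss from your usual quality check, because the overnight digest gives a nicer missed-cleavage figure. A protein you fail to detect never enters that figure. Look at protein counts, peptide counts and coverage first.

The gain is documented for one cell line, and it isn't established against overnight digestion at 37 °C. Your alternative is room temperature and your aim is profiling, so go with the one-hour digest.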